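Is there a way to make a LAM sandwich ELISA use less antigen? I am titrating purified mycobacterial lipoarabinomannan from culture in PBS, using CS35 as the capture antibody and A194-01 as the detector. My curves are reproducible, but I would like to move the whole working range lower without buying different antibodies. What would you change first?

Strip the LAM's esters with mild alkali. Try 0.25 N NaOH for two hours at 37 °C, then neutralize and desalt. Expect to reach the plateau with roughly an eighth to a tenth as much antigen.

Leaving LAM intact seems safer, but its succinate groups probably conceal many arabinan ends from your antibodies. The accompanying loss of anchor lipids hurts direct coating, yet carries no net cost with antibody capture. Evidence is limited to this pair in buffer, so confirm the shift against mock-treated LAM at equal recovered carbohydrate.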